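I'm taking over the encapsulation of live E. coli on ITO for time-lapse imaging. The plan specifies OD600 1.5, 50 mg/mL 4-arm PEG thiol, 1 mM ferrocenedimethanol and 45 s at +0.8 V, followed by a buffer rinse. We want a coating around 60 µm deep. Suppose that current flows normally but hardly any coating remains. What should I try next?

My instinct is to run longer, but I would be trickling a reactive intermediate into a mixture with two possible takers. If the unintended one keeps pace with the trickle, the intended one gets almost nothing. I'm reminded of Cas12a, the DNA-detecting enzyme, which finds its target more slowly amid unrelated DNA, probably because decoy sites take up its time.

My decoys would be the bacteria. They probably reduce oxidized mediator before it meets a thiol, after which the electrode oxidizes it again. A healthy current would then say little about crosslinking, and I might throw out perfectly good PEG.

What I need to remember about this formulation is that below roughly 2 mM mediator, extra charge buys very little gel. Delivery has to be fast enough before time helps. My light cell loading is no protection, as the problem spans OD600 1–6, and more voltage is unlikely to substitute.

So I'll go to 5 mM, keep +0.8 V, and run for 60 s, which should give about the depth we want. I'll label 0.1% of the PEG to see the gel itself. Alongside, I'll try 1 mM with inert beads replacing the bacteria, which should gel if the cells are responsible.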